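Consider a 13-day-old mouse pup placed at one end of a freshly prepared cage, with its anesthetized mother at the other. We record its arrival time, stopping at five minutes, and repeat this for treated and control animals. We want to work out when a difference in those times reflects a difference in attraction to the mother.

A pup must move before it can arrive. Thus, latency equals time spent motionless plus time spent traveling. On completely clean bedding, most pups may freeze despite their mother's scent, so the first term approaches 300 seconds and conceals differences in attraction. Since unfamiliarity is the likely cause, shrinking that term requires home odor. Since a concentrated patch could compete with the mother, that odor must be everywhere. Hence, for each trial, evenly spread 30 cc of the litter's soiled bedding mixed with 100 cc of clean corncob. The argument does not fix these working amounts, so verify that untreated pups approach.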